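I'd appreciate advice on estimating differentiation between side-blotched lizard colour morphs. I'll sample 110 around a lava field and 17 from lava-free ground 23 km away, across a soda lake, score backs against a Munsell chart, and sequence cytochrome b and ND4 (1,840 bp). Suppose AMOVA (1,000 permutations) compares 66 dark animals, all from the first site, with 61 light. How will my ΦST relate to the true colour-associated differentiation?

Your light group contains 44 lizards from the lava site and all 17 from the distant site, so about 28% of it comes from a population contributing no dark animals. That would be harmless if the sites had similar haplotype frequencies. But side-blotched lizards typically disperse hundreds of metres at most, and maternally inherited DNA is likely to differ across 23 km and a soda lake.

As a rough guide, a between-site ΦST of 0.3 to 0.5 could produce a pooled value of a few hundredths with no colour association at all. Morphs interbreeding at one site probably differ by nearly zero in mitochondrial DNA, so geography could supply your entire signal. Unrestricted permutations ignore site and could make it look significant.

Your ΦST will therefore probably overestimate colour-associated differentiation. Compare the 66 dark with the 44 light animals from the lava site for the morph estimate, and compare light animals between sites to measure geography separately.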